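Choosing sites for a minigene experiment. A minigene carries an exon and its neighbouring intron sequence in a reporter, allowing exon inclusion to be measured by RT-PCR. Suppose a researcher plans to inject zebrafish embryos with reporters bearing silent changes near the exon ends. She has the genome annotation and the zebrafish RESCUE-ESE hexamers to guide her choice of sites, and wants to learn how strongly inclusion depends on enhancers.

The natural first move is to mutate matches to the zebrafish hexamers. Yet these are mostly C-rich and A-poor, unlike many proven enhancers, so unchanged splicing might only reflect badly chosen targets. Before designing constructs, inspect each candidate list's base composition. Then calculate genome-wide slopes of amino acid frequency against junction distance, and rank-correlate them with codon over-representation in the list. A positive sign means the list favours what junctions avoid. Because fish and mammalian trends match, human or shared hexamers giving a negative sign are reasonable alternatives, although their activity in fish needs testing.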